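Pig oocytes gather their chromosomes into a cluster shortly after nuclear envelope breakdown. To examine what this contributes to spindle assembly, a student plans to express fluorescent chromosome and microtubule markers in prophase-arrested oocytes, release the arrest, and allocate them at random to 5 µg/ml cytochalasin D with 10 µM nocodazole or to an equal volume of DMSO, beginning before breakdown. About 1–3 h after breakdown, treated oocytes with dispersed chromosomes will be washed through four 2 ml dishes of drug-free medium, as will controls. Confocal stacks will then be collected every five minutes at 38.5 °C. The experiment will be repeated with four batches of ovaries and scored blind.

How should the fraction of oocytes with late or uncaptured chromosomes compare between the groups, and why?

Drug washout and chromosome capture are most familiar from small somatic cells, where centrosomes rapidly regrow microtubules that can reach most chromosomes. A pig oocyte is much larger, lacks centrosomes and builds its spindle slowly, over hours, around the chromosomes themselves. Clustering by actin and microtubules brings the chromosomes within reach of that single assembly site. Blocking both systems should leave them scattered, with outliers having to join the spindle from a distance.

Washout also relies on the drugs leaving promptly, and these oocytes are large and rich in lipid. Residual drug, or the controls' head start, could make capture look late regardless of position. However, both drugs are reversible, four 2 ml washes provide enormous dilution, and washing at 1–3 h leaves most of the lengthy assembly period ahead. Recovery would have to remain poor for hours to explain persistent stragglers. The films can distinguish this, since poor recovery would impair the whole spindle, whereas dispersal would selectively delay distant chromosomes. Capture is best timed from the onset of spindle assembly in each oocyte.

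The drugs might also move chromosomes before breakdown. At that stage, though, the chromatin is confined within the nucleus and largely associated with the nucleolus or envelope. Any shift would have to rival the difference between a tight cluster and a set spread across the former nuclear region, which is unlikely. Clustering normally removes much of the variation in starting position anyway.

The treated group should therefore have a higher fraction of oocytes with late or uncaptured chromosomes. Clustered control chromosomes should be captured almost together, while the most distant treated chromosomes join late or are missed. Because treated oocytes are selected for dispersal, the fraction describes those in which clustering failed. A longer delay with increasing distance would support the conclusion that clustering makes capture fast and complete.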